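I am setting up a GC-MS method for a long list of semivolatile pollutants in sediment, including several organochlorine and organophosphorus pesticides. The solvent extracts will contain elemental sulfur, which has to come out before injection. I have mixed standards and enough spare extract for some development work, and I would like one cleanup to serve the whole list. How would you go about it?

Most people would reach for tetrabutylammonium (TBA) sulfite, because EPA Method 3660B cautions that copper powder may affect certain pesticides. That is too little reason to exclude copper. In clean solvent, coarse granules leave about 80–90% of heptachlor, malathion, ethion and diazinon. Typical semivolatile recovery is similar with both cleanups, but the worst tenth falls below roughly 80% with copper and below roughly 50% with TBA sulfite.

Activate 10–40 mesh copper, at least 99.9% pure, with concentrated hydrochloric acid. Rinse it three times each with ultrapure water, methanol and dichloromethane. Add half-teaspoon portions until fresh metal stays bright, refrigerate overnight, and add more if discoloration continues.

Performance in real extracts, at trace levels and for other flagged pesticides isn't established. Spike a sulfur-bearing extract in triplicate at working levels before cleanup, subtract a treated unspiked aliquot, and divide by the amount added. Calibrate for matrix effects and include a treated blank.

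Keep copper if recoveries suffice and the sulfur peak (m/z 64 and 256) disappears. Otherwise, test TBA sulfite on a fresh aliquot and adopt the better cleanup.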